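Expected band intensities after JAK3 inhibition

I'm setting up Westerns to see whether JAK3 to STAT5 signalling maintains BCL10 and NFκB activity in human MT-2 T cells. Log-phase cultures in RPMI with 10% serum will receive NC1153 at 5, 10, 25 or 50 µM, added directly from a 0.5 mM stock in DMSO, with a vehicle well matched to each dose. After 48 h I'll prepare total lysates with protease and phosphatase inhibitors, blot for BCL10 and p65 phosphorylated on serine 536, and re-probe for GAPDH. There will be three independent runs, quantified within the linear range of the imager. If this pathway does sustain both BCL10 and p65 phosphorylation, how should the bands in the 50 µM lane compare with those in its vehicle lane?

I'll start with what each well actually receives. Reaching 50 µM from a 0.5 mM stock is a tenfold dilution, so that well and its vehicle control both contain 10% DMSO. The lower doses contain 1%, 2% and 5%. T-cell lines generally tolerate roughly 0.1–0.5%, and 10% for 48 hours should kill most of the cells.

Would matching the vehicle cancel that? Only if the control retained working JAK3 signalling for the drug to inhibit. Here both cultures would be dying, losing phosphorylation and degrading protein before the lysis inhibitors arrive. GAPDH wouldn't rescue the comparison, because it leaks from damaged cells and need not decline at the same rate as either target.

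I also wonder whether NC1153 itself could lower both bands by killing cells. That is plausible over two days in cells that rely on this pathway, but at the top dose the solvent damage would swamp it.

So I expect both the 50 µM lane and its vehicle lane to show weak, degraded or absent BCL10 and phospho-p65, probably with poor GAPDH, and no interpretable difference even if the hypothesis is right. I'd make a 50 mM stock, solubility permitting, and hold every well at 0.1% DMSO. I'd add untreated cells, total p65, phospho-STAT5 and viability measurements, with earlier harvests around 6 and 24 hours. Under those conditions, both bands should be weaker than vehicle, and a fall preceding cell death would support pathway dependence.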